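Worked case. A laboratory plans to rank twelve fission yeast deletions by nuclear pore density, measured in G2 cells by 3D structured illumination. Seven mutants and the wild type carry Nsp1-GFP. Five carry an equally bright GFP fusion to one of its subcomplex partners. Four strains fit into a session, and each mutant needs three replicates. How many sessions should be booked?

Before dividing strains by slots, notice that one ranking is to be built from two kinds of measurement. Readings made with different labels may lie on different scales, and averaging does not remove a consistent offset. The five partner-tagged mutants could drift together towards either end of the list, yielding false hits.

For reasons not yet understood, fission yeast pore counts differ reproducibly among tagged nucleoporins, including some equally bright partners. The laboratory must therefore make a partner-tagged wild type and establish its baseline beside the original. Every session then needs a same-marker control, leaving three places for mutants. With each mutant imaged in three separate sessions, the seven mutants fill seven sessions and the other five fill five, so book twelve, plus the baseline sessions. Rank the mutants by density divided by their own session's control mean.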